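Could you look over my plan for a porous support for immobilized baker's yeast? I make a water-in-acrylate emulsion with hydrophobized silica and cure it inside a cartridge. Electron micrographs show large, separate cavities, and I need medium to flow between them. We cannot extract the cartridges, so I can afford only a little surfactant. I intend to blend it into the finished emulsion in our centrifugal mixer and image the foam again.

I would move that addition one step earlier. A finished emulsion usually survives a small dose of surfactant but may still cure closed, probably because too little gets through the particle shells. Putting it in with the silica at the outset is risky too, since you may get no stable emulsion.

Disperse the silica and initiator in your monomer, reserving enough monomer to dilute the surfactant with its own mass. Polyglycerol polyricinoleate at 2.5 wt% of monomer is a reasonable starting point. Split the water into thirds and incorporate the first two, one at a time. Now add the diluted surfactant, follow it with the final third, shake until uniform, and cure. Do all the emulsifying by shaking in 25-second bursts, as your centrifugal mixer may not manage it with particles present.

This order rests on limited experience with hydroxyapatite, and it has not worked consistently across labs. For your silica, make equal-dose batches with surfactant first, before the final third, and last. Inspect fracture faces for windows, then check that the yeast tolerates unextracted foam.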